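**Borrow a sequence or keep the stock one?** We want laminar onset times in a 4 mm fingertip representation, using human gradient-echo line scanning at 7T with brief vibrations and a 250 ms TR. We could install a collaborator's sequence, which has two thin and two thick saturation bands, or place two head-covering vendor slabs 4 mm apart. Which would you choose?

**Best answer:** Your second option asks one pulse both to cover a large region and to draw a fine border. Those jobs conflict, because the transition broadens as the region thickens. Cortex beside your fingertip patch would survive under the slabs and contribute its own timing at the wrong depths, possibly hiding which layer leads.

Install the collaborator's sequence, provided its inner bands are sharp. Vendor slabs at +4 mm give roughly 7–9 mm on some systems, and others need overlap to match that. You can calibrate them by stepping down from +4 mm while enough centre signal survives, but forcing a 4 mm line sacrifices much of it.

Four bands can reach about 4 mm. Set the inner pair 3 mm apart, each 15 mm thick with a time-bandwidth product of 19. Keep the edges of the 120 mm outer pair away from the line, and confirm the width on a phase-encoded image every session.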